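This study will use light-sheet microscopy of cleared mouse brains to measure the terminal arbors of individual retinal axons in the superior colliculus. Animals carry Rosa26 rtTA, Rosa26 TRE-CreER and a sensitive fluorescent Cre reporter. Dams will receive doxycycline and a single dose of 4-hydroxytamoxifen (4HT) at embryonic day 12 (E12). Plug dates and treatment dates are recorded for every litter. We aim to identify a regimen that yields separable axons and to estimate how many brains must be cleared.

Doxycycline start day will be fixed before any dose effect is analyzed. Treatment will begin at E3, at a provisional 1 mg/mL in water, and end at E13. Induction just before injection is unsuitable because a Tet promoter that stays idle through early development can become unresponsive, probably by epigenetic silencing. Higher 4HT doses do not compensate, regardless of the imaging method.

Only litters started at E2–E4 will enter the 4HT dose comparison. Litters started after E5 will be reported separately, and their blanks will not count as evidence of insufficient 4HT. Doxycycline-only litters will measure background, while litters given doxycycline from conception plus 4HT will serve as positive controls.

Because the window has limited support, all from retinal labeling, the pilot will include a deliberate late start with our reporter. Each animal's retinas will be scored as blank, sparse (1–50 cells) or denser. We will select the dose giving the largest fraction p of brains with separable axons, then clear at least N/p brains from several litters to obtain N usable specimens.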